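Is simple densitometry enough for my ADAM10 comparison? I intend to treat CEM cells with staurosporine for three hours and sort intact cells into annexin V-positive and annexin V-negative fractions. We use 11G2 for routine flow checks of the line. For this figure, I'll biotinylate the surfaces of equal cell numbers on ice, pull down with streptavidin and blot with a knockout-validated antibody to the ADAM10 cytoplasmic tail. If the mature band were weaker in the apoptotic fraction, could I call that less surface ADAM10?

The important detail is that you detect biotin-captured protein with a tail antibody. Biotin selects what was on the surface, and the blot identifies it after denaturation, so no step relies on the 11G2 epitope. Ordinary densitometry is appropriate.

People get into difficulty with this model when their evidence is 11G2 staining. That signal all but vanishes from CEM cells made apoptotic with staurosporine, despite a rise in ADAM10-dependent CD43 shedding, and the clone cannot reveal whether its target is covered up or gone. Your routine flow checks don't enter this calculation, so they have no bearing on the figure.

Run the two fractions on the same gel, load equal proportions of each eluate, and keep the exposure in the linear range. Include your usual no-biotin control, and probe for a cytosolic protein to show that labeling stayed outside. Subtract local background from each mature ADAM10 band, then divide the apoptotic value by the non-apoptotic one. If that ratio is reproducibly below one across independent sorts, report reduced surface ADAM10.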